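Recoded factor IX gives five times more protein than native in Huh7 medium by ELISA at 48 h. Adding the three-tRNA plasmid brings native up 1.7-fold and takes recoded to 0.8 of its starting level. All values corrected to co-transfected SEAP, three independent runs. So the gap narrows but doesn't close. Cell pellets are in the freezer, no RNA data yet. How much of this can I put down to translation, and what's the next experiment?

You can't assign a share to translation yet, because recoding can also change mRNA abundance. The gap falls from 5-fold to about 2.4-fold, which suggests tRNA supply matters, but better decoding can also stabilise mRNA.

1. Run RT-qPCR on the pellets next, with DNase treatment, no-RT controls and primers in a shared UTR, normalising factor IX and SEAP to a stable endogenous mRNA. Similar factor IX mRNA levels favour translation, while fivefold more recoded mRNA points to transcription, processing or stability.
2. Recalculate raw factor IX and SEAP separately against total pellet protein, since extra tRNA may raise SEAP even if it has few matching codons. A 25% rise would explain the 0.8 and make the native gain 2.1-fold, leaving the gap unchanged. If SEAP moves, confirm by titrating the tRNA plasmid against SEAP alone.
3. Blot part of each pellet for factor IX to check for retention.

If protein per mRNA differs, follow with polysome profiling or pulse labelling. If mRNA differs, measure its half-life with and without tRNA.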